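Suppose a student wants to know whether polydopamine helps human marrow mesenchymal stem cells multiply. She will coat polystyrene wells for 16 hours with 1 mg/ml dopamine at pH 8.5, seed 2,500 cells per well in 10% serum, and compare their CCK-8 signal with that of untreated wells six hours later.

Why does the customary single reading mislead? This heavy coating strengthens attachment but slows division, so signal begins above the control and slips below it at 24–72 hours.

What should she measure? Laboratories get differing results, so she should check blank-corrected signal and DNA-based cell number against untreated wells at 6, 24 and 72 hours. If both finish lower, she should confirm with EdU and a dead-cell stain.

Which surface should she choose for growth? She should default to a dilute or brief coating, or graft collagen on top.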